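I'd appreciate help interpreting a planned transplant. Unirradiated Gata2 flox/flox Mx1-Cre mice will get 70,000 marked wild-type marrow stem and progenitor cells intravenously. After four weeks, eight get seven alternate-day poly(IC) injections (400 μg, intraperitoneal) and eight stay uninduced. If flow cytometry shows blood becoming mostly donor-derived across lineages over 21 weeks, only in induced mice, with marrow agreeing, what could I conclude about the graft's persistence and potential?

You could conclude that the graft persisted for four weeks in unconditioned hosts and included cells capable of long-term, multilineage reconstitution, which expanded once host Gata2 was deleted.

Host stem cells need Gata2 to survive, so deletion removes the competition that had kept the small graft inconspicuous. Short-lived progenitors would be exhausted well before 21 weeks. Sustained donor output, especially of granulocytes, which turn over within days, together with agreement in the marrow, therefore points to functional stem cells. This applies to the graft as a population, without showing that each cell is multipotent.

Only the induced mice receive poly(IC), and the interferon it triggers does push stem cells into cycle. Could that explain the takeover? The exposure lasts about two weeks, and donor and host cells are both present and both responsive. It gives a small wild-type graft no advantage remotely sufficient to replace an otherwise healthy host pool. Interferon may hasten the turnover, but the lasting difference between the competitors is Gata2, so your interpretation holds.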